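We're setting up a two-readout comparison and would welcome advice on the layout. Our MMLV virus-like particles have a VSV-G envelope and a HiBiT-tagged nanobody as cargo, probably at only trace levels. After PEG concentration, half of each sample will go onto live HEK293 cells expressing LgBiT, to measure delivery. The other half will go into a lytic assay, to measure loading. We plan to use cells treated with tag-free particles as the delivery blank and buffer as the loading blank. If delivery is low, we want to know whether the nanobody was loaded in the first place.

Put the tag-free particles into the lytic assay as well. That one change matters most, because each format needs its own background measurement. On live LgBiT-expressing HEK293 cells, untagged particles read near baseline. In the lytic assay, concentrated untagged particles give signal, while buffer gives almost none. Your present layout could therefore suggest good loading and failed delivery even if no nanobody was ever packaged.

The lytic background is roughly 120 times lower than the signal from particles with tagged VSV-G. For trace cargo it could still be much or all of what you see, and only your own control will give you the share.

1. Produce the tag-free particles in parallel with the tagged ones, ideally carrying the same nanobody without HiBiT. Aim for three independent preparations of each.

2. Precipitate and resuspend them all the same way, then split every preparation between the two readouts.

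3. On the lytic plate, read equal volumes of both kinds beside buffer. Undiluted, 1:10 and 1:100 is a workable series, provided it includes the dilution you will use for the loading measurement.

4. If yields seem likely to differ, check them with a p30 capsid ELISA. Keep the luminescence comparison direct, as the background has not been shown to track particle content.

5. Judge delivery against the untagged live-cell wells and loading against the untagged lytic wells. A clean result in the cells says nothing about the lytic plate.

If the untagged lytic reading is close to buffer or tiny relative to the tagged one, accept the loading signal. If it is substantial, call the nanobody loaded only when the tagged samples clearly exceed the spread of the untagged replicates and another method, such as immunoblotting, agrees. Failing that, report loading as not detected above the untagged background, and don't attribute low delivery to an entry problem on this evidence.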